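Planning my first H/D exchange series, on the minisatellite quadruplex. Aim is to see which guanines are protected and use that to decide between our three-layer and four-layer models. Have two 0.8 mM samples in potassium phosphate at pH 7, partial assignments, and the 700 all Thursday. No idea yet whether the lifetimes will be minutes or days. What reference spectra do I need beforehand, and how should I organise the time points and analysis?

Use the first sample as a scout covering minutes to hours, and keep the second for a repeat at a better temperature. Beforehand, record a 1D in 90% H2O/10% D2O with your exchange settings, and a NOESY at about 200 ms to extend the assignments. Count the tetrad iminos, expecting twelve versus sixteen, allowing for symmetry and overlap. Also check that freeze-drying and redissolving in water restores the same spectrum immediately. If it doesn't, exchange through a spin desalting column equilibrated in D2O buffer.

If you count twelve and have loop cytosines that could pair on an outer tetrad, their protonation exchange may be hiding its four iminos at pH 7. This depends on the fold, so step an aliquot down to pH 4.5 without reannealing, and recount wherever the aromatics show the same fold persists.

On Thursday, tune and shim on a matched D2O blank at 25 °C. Dissolve the dried sample in its original volume of pure D2O, since the salts are already there, start a timer, and don't anneal. Aim to be acquiring within five minutes. Collect 64-scan spectra, about two minutes each, continuously for the first hour, then every 15 minutes to three hours, then hourly, keeping the gain fixed. If nearly everything vanishes early, run the second sample at 5 to 10 °C with its own reference. If peaks persist, hold the tube at 25 °C and book short slots at one, three and seven days.

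Normalise each imino to a nonexchanging signal such as a thymine methyl, avoiding guanine H8, which slowly deuterates. Fit exponential decays using the midpoint time of each acquisition, and report limits for peaks that vanish immediately or barely change.

Outer tetrads usually exchange quickly, so expect about four strongly protected guanines for three layers and eight for four. Capping loops or dimer stacking can protect an outer tetrad, while breathing can expose an inner one, so check that the survivors form complete tetrads through their H1 to H8 NOEs in the water spectrum. If the decision rests on an unassigned peak, site-specific 15N enrichment at 2 to 4% will identify it.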